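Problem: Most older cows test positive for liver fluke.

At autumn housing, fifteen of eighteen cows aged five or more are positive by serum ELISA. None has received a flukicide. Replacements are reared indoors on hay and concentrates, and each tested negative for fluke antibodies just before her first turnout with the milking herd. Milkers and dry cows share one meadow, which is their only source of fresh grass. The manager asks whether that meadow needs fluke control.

Diagnosis: The meadow is the source, and it needs control.

Positive old cows can mislead when they grazed elsewhere as heifers and went untreated. A few surviving flukes can apparently keep many such animals seropositive for years, and locating transmission then takes antibody levels by age, faecal tests and follow-up of negative animals. These cows, however, were raised without grazing and entered the meadow seronegative. They had no earlier infection to bring with them, and their dry periods were spent on the same ground. Their results can be read at face value.

Action: Fence off or drain wet patches, ditch edges and muddy ground around troughs. Limit grazing of the wettest parts in late summer and autumn. Arrange treatment of the cows with the herd's vet, using a product permitted for dairy cattle and observing its milk withdrawal rules. The housed replacements need no fluke treatment. Follow the trend in bulk milk antibodies, bearing in mind that a cow's antibodies can take about six months to disappear after effective treatment.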